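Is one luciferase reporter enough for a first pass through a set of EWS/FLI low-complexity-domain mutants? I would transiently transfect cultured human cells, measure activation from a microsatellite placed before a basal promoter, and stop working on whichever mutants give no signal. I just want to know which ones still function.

No, that could discard partly active mutants. The DAF mutant looks almost dead on an isolated repeat in HEK293-EBNA cells but equals wild type on the native NR0B1 promoter. It is only partly active in sarcoma cells, so a full native signal does not mean full function either.

Add a reporter with about 1.6 kb of native promoter, including the repeat and transcription start site. Compare every mutant with wild type on both, at similar protein levels, and score them separately. Never drop a mutant on the isolated repeat alone.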